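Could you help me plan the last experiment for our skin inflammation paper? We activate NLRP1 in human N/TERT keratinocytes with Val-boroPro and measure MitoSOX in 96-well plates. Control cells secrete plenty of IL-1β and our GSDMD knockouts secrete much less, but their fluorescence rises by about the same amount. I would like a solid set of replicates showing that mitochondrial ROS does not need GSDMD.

Repeating that design would also repeat its bias. A well's fluorescence is roughly retained cells multiplied by signal per cell. Your controls can rupture through pyroptosis while knockouts persist, and losing half would conceal twice as much ROS per cell. Add a glycine arm, because glycine prevents rupture while GSDMD pores keep working.

1. Plate each genotype with vehicle or Val-boroPro, both with and without 5 mM glycine. Include blanks and wells for complete lysis.
2. Start glycine one hour before stimulation, and include it in the stain, washes and reading buffer.
3. Before staining, assay supernatants for lactate dehydrogenase (LDH). Percent release is 100 × (sample − unstimulated)/(fully lysed − unstimulated). Protected controls must release about as little as knockouts, and the interpretation depends on this check. SYTOX cannot substitute, since it enters through pores.
4. Begin with a six-hour endpoint, reducing time or dose if LDH stays unequal. Load 2 µM MitoSOX for 30 minutes at 37°C, wash gently, and read in imaging buffer at 510/580 nm.
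5. Subtract blanks, then divide by the vehicle signal for the same genotype and glycine condition. Test the genotype-by-glycine interaction by two-way ANOVA across independent experiments.
6. Verify comparable cell counts, unchanged baseline fluorescence with glycine, and a smaller response with 20 µM MitoTEMPO added one hour before stimulation. Image some wells for nuclear MitoSOX, since protected cells can still be permeable and have depolarized mitochondria.

If controls exceed knockouts only with glycine, that supports a masked GSDMD contribution. If they remain equal with LDH matched, you have better evidence against a large contribution at that time.

Support for this approach is limited and comes from mouse macrophages, so validate protection in your keratinocytes first. Glycine will not correct detachment or apoptosis, and it cannot separate direct mitochondrial damage from the effects of plasma membrane pores.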